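Citrated plasma digested with the protease Alcalase is cleaved less thoroughly than the same plasma after dialysis. Small solutes, possibly salts, hold the reaction back. The shortfall grows at high loading, so the protein itself can wrongly get the blame.

In seawater extracts, negatively charged surfactants can hide positively charged ones from a dye assay, probably by pairing with them. Pooling extracts to gain signal can therefore erase it. In both cases, something travelling with the sample suppresses the measurement.

**Exercise**

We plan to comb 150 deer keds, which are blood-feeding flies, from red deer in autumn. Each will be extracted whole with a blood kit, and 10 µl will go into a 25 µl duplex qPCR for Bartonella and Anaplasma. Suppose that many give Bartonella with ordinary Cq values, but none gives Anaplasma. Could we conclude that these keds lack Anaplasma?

**Solution**

The extract, like the plasma or pooled seawater fractions, brings more than its target. Any inhibitor in it could conceal Anaplasma, so absence is not established.

In some laboratories, though not all, kit extracts of ticks removed from hosts inhibit qPCR even when the ticks are flat. Certain extracts fail outright, and the two targets differ in susceptibility. Healthy Bartonella curves would therefore not clear the Anaplasma assay. Whether keds behave likewise needs testing.

Dilution doesn't cure the plasma digest, where enzyme is reduced along with sample. Here the enzyme stays constant, so less extract should help. Spike both targets into reactions containing 2, 5 or 10 µl of 40–50 negative ked extracts, with a spike-only control. Count failures per target, choose a volume with none, provisionally 2 µl, and repeat every negative there in duplicate.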